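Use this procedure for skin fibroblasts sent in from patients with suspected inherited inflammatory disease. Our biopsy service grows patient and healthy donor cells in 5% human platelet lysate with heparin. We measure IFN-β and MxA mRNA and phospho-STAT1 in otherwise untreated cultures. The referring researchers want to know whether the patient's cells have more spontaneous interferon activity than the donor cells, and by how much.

A ratio shrinks when the same background is added to both sides. Values of five and one differ fivefold, but adding three to each leaves only twofold. Platelet lysate could supply such a background, because it can activate interferon signalling in glioblastoma cells, even at 2.5%. Whether fibroblasts behave likewise needs checking.

1. Move part of every patient and donor culture into 10% fetal bovine serum (FBS) without heparin. Keep the remainder in lysate to expose any medium effect.
2. Wait two or three passages initially, as recovery time is uncertain.
3. Sample three independent cultures of each at equal density in FBS, lysate, and FBS plus heparin. The last condition tests heparin's contribution.
4. Run the usual assays, including total STAT1 and a loading control. Calculate 2^(−ΔΔCt) against healthy donor cells in FBS, so that any rise in lysate stays visible.
5. Confirm that donor cells remain low across passages and respond to interferon and transfected poly(I:C). Otherwise they are an unreliable reference.
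6. Report the patient comparison from one FBS lot, unless both media give equally low donor baselines and similar responses.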